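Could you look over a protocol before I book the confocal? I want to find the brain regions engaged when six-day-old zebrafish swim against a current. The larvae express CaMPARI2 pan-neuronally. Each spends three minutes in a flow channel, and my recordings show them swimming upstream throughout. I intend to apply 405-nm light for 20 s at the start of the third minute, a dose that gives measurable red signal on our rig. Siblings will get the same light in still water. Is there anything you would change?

Your schedule suits this question, so go ahead with it.

The timing of the light needs special care when the activity is a single brief burst, such as a startle. There, conversion tends to be best with a pulse starting about 500-750 ms after the stimulus, and a flash right after the movement can come too soon. Your larvae will have been swimming for two minutes when the light arrives, and they carry on through the exposure. Any subsecond lag will have passed long before, so shifting the light by a fraction of a second would gain nothing.

I would run it this way.

1. Screen the larvae for green fluorescence, making sure that the populations you care about express the indicator.
2. Assign siblings randomly to flow or still water. Use the same channel and acclimation period, and alternate the groups through the day.
3. Measure the irradiance along the channel, so that a fish's position does not determine its dose.
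4. Illuminate for 20 s as planned, keeping the current running for the flow group.
5. Film the exposure. Violet light is visible to larvae, so make sure they keep heading upstream, and note how the controls react.
6. Image both groups with identical settings, at a similar interval after conversion.
7. Align the brains to an atlas and divide red by green to obtain R for each region. Express each fish's value as log2(R / median control R), using the still-water median for that region.

Read the result as activity associated with sustained swimming in flow, including both sensory and motor contributions. Conversion results are mixed across laboratories, so use your first batch to confirm that expected areas, such as hindbrain locomotor regions, stand out from the controls. If they do, collect the remaining fish with the same settings.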